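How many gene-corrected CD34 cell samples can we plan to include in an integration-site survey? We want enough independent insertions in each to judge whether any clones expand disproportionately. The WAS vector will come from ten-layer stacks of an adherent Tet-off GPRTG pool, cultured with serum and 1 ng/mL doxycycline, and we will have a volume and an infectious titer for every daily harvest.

Induce the stacks by draining and refilling with doxycycline-free medium, without the customary rinse. Do so 96 hours after seeding 2 × 10⁴ cells/cm², then change the medium daily, rejecting the 24-hour collection and keeping the later ones.

The sample count follows from those collections. Each contributes its titer times its volume, and these contributions sum to Y. If a fraction r survives processing, and each sample needs N cells at m infectious units per cell, you can transduce rY/(Nm) samples. Rinsing, though meant to hasten induction, shrinks Y and makes it harder to predict. At a fixed dose, that means fewer samples, or fewer cells and thus fewer insertions to map in each.

Why should a rinse reduce the yield? Nobody yet knows. It may dislodge producers, or abrupt drug withdrawal may spend them in an early burst. Gentle handling would address only the first, whereas skipping the rinse avoids both.

Make the vector in unrinsed stacks, titer it, and plan for rY/(Nm) samples, rounded down.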